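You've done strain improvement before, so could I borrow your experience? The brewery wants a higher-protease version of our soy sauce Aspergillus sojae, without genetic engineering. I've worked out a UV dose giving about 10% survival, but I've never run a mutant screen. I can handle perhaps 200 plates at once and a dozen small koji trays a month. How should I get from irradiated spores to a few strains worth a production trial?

I'd use casein plates to discard most survivors, then let koji pick the winners, since halos predict koji performance only loosely.

- Keep irradiated spores dark to prevent photorepair. Spread for 10 to 15 survivors per plate, with 0.1% Triton X-100 to restrict colonies.
- After three days at 30 °C, pick about 50 with better halo-to-colony ratios than the parent. If colonies cover their halos, hold all plates at 4 °C for a week before picking, which stalls growth while secreted enzyme keeps clearing. Try this on the parent first.
- Purify twice from single spores, dropping poor sporulators.
- Grow duplicate flasks containing 10 to 20 g of your soy and wheat mix, and assay protease at pH 7, with and without brine-strength salt.
- Subculture the best five times and retest, then run three plus the parent in triplicate trays.

Before production, check the best two in small moromi batches for soluble nitrogen, glutamate, flavour and mycotoxins.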